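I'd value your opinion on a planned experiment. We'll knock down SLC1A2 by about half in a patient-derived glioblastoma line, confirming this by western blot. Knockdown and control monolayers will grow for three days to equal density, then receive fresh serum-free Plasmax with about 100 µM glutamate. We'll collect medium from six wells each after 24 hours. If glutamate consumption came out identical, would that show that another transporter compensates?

You would be judging speed from a single late look at something that can only go so far. Given enough time, a weakened process arrives at the same limit as a healthy one. Immunologists see this when strong and weak T cell receptors produce equal amounts of an activation marker overnight, although they differ clearly at four hours, before the marker plateaus.

Your limit is the glutamate in the well. Even if the knockdown halved uptake, both cultures might finish with most of the day to spare, and you'd go hunting for compensation that doesn't exist.

In this medium, patient-derived monolayers can take glutamate to the assay's floor within about three hours, where it stays for the remaining 21. Equal consumption may therefore just mean equal supply. The picture from other labs is mixed, so verify it in your line. Take medium from both groups, and from wells without cells, at 0, 0.5, 1, 2, 3, 6 and 24 hours. Compare the blank-corrected initial slopes per milligram of protein, making sure that each rests on several points comfortably above the detection limit.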